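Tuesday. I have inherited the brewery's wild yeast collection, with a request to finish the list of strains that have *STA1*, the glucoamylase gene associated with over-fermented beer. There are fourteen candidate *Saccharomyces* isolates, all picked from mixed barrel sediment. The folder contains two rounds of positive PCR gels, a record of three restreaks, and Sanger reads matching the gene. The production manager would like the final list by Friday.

What do I actually know? The reads tell me that *STA1* template was in the tubes, but not how much. These yeasts came out of a mixture, and a trace thousands of times below a carrier's level could give me this whole folder. More streaking won't settle it, since traces can outlast five passages.

I need copies per genome. I have no verified carrier, so I'll use quantified standards for *STA1* and single-copy *ACT1*. I'll extract the earliest purified stocks, load equal DNA into replicate qPCRs, include a noncarrier and an extraction blank, and look at the melts. Then I'll read copies off each standard curve and divide *STA1* by *ACT1*.

A carrier should land around 1, or perhaps a half or a quarter if only one homologous chromosome bears the gene. Anything around 0.001 or less I'll list as a trace, without guessing whether it is free DNA, rare cells or lab contamination. Values in the gap mean testing individual colonies.

I'm borrowing rough boundaries from limited bacterial evidence, so Friday's list stays provisional until I've checked representative genomes.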